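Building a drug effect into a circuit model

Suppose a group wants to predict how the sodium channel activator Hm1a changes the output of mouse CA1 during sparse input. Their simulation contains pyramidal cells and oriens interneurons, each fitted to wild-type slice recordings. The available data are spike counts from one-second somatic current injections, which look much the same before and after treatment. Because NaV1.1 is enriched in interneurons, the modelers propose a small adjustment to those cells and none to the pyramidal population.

The model needs a further measurement before either population is adjusted. Its predictions depend on whether a synaptic potential becomes a spike, and that can change greatly while step firing stays constant. Near threshold, a few millivolts separate failure from success, and current delivered at the soma probably misses amplification in the dendrites.

Record both cell types near −60 mV with inhibition intact. Set Schaffer collateral shocks, delivered at 1 Hz, to fire each cell about half the time. Apply Hm1a and measure spike probability at the unchanged intensity, with vehicle recordings to estimate drift. Afterward, find the intensity that restores 50% firing and divide it by the original.

Expect probability to rise in both populations. Wild-type pyramidal cells may need only about half their former stimulus, so leaving them unaltered could make the simulation wrongly predict a quieter circuit.

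Fit the model to these responses, checking the fiber volley and field EPSP slope in case the input also changed. Predictions for high-frequency activity need their own recordings, because these expectations are untested there.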